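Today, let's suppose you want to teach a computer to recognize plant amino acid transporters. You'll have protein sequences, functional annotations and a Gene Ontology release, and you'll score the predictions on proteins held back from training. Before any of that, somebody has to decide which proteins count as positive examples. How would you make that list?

Most people would take GO:0015171, follow its is_a descendants and keep the curated annotations. Do that for Arabidopsis in release 2025-03-16 and you collect AtGLR3.3, a channel that glutamate opens to inorganic ions.

Why? The immediate cause is certain. A link dating from 2023 puts its branch, GO:0004970, beneath amino acid transporters, and evidence filters don't inspect links. I can't tell you the reasoning behind that edit, and you don't need it, because the repair is the same.

Take GO:0004970 and every descendant out of your allowed terms. Read the other contributing definitions and drop branches in which no amino acid crosses the membrane. Then match direct annotations, as propagated ones may be contaminated already. Keep independently supported carriers, sort the members by family and domain, and look into the odd ones.

Your accuracy will barely move, so don't expect it to warn you. The reach into other species, later releases and other branches remains unsettled. Look at your own release, and if the link is there, cut the branch before labelling anything.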